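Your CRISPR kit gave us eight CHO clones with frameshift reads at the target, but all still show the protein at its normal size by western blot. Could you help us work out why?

The two likeliest explanations are that the clones retain a functional allele or that the antibody is detecting another protein. With all eight showing a normal band, I would suspect the antibody first if it has not been validated on a knockout, and the genotype first if your reads are mixed.

1. The band may be nonspecific. Many antibodies have never been tested against hamster proteins. Treat parental cells and one clone with siRNA for 48 to 72 hours, confirming knockdown by qPCR. An unchanged band suggests cross-reactivity, unless the protein is very stable. Try a second antibody against a different epitope too.

2. A functional allele may remain. CHO cells are aneuploid, and a frameshift can sit alongside a wild-type copy or a small in-frame indel. Analyze Sanger traces with ICE or TIDE, or preferably deep sequence the amplicon. Essentially every read should be out of frame. If not, retarget the remaining allele with a new guide.

3. The clones may be mixed. Uneven allele fractions, or a minority of wild-type reads, point this way. Another round of single-cell cloning should resolve it.

4. The cells may bypass the frameshift. Skipping a small exon or starting at a nearby downstream codon can give a protein of nearly normal size. Sequence RT-PCR products spanning the edited exon to detect skipping, and look for downstream in-frame start codons. The fix is to target an essential domain shared by all isoforms.

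I would reanalyze the existing reads today and run the second antibody next. If the results remain ambiguous, targeted mass spectrometry can establish whether the protein is present, and deleting the gene or a critical region with two guides gives a knockout that you can screen by PCR.

If you send us the gene name, guide sequence, raw reads, antibody details and uncropped blot, we can help you choose which clones to keep.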